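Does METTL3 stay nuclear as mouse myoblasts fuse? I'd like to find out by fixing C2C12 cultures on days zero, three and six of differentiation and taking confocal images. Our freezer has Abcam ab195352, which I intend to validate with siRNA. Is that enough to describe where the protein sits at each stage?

**Best answer:** A quick verdict of "exclusively nuclear" could overlook a whole pool. In cultured human lines, ab195352 staining largely misses cytoplasmic METTL3, although the antibody passes siRNA validation and sees both pools on blots. Whether mouse cells behave likewise is unsettled, so start with Proteintech 15073-1-AP at 1:100, and check that its cytoplasmic signal falls with knockdown. Blot nuclear and cytoplasmic fractions at each stage and, if transfection is practical, stain Myc-tagged METTL3 with anti-Myc. Base your description on the Proteintech images, backed by those checks.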